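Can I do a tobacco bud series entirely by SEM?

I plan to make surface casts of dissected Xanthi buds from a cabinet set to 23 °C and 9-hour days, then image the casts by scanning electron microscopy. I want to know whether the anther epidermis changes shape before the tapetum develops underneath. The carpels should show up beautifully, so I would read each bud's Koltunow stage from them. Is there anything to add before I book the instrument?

Add sectioning, and keep every bud after you cast it. In Xanthi grown your way, the inner tapetum develops before the carpel tips fuse, and its lead can be around two days. A perfect image of a stage −6 pistil may therefore belong to a flower with stage −5 anthers. You could conclude that the epidermis changes first when the inner tapetum was already there.

Give each cast and its bud the same number. After casting, fix, embed and section that bud, then fill in three columns for carpel fusion, inner tapetum and outer tapetum. Where the tips are close but separate, expect distinct sporogenous cells and an inner tapetum, with the outer one still missing. Check fusion in the sections too, since tips may look joined on the surface before the tissues unite, although the evidence for that is slender.

Pistil length will help put your images in order, but it lingers near 0.6 mm just when the inner layer appears. Book the SEM, and judge each epidermal change against sections of the same bud's anthers.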